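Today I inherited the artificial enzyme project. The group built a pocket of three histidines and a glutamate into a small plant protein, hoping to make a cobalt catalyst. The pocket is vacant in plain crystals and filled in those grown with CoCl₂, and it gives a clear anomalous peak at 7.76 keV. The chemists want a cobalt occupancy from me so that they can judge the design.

That peak could include more than cobalt. This pocket should suit zinc too, and zinc can arrive with buffers, tubes or the protein. Needing CoCl₂ doesn't rule it out. Even a clean cobalt edge jump would leave room for a mostly zinc site, so I need to test zinc directly.

First I'll excite plain and cobalt-grown crystals at about 12 keV and see which metals fluoresce. After scanning the edges, I'll take gentle exposures of a single crystal near 7.66 and 7.76 keV for cobalt and 9.60 and 9.70 keV for zinc, adding a pair for anything else I find.

Keeping phases and resolution fixed across the anomalous maps, I'll calculate A = f″(S) × site peak / mean sulfur peak. Sulfur's f″ is about 0.6 at the cobalt pair and 0.4 at the zinc pair. Each occupancy is then the step in A divided by that metal's step in f″, roughly 3.4 electrons. Cobalt still scatters at 9.70 keV, so only a step there counts as zinc.

If I find two steps, the chemists will get two approximate occupancies and a warning that their pocket is mixed.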